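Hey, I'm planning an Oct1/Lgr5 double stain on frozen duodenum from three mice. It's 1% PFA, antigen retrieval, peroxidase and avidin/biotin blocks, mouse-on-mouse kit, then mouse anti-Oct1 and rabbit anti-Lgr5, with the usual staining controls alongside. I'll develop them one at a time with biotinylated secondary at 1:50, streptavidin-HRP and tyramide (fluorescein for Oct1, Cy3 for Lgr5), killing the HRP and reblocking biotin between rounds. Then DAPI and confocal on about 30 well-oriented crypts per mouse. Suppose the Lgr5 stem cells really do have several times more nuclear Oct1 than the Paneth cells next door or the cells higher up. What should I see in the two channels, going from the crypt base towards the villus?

The expected pattern depends on whether any step could put both colours into the same cells regardless of their antigens. Fixation can add autofluorescence, Paneth granules can glow or bind reagents, and anti-mouse secondary can recognise endogenous immunoglobulin. To mimic co-expression, however, this background would have to rival tyramide signal and appear in the nuclei of slender basal cells in one channel and around them in the other. Light fixation contributes little, Paneth granules are apical, and immunoglobulin lies mainly in the lamina propria. The mouse-on-mouse block reduces the latter, and no-primary controls would expose what remains.

The two rounds also share their detection chemistry, so surviving HRP or exposed biotin could deposit Cy3 at Oct1 sites. The intervening quench and biotin block address both routes, while the covalently bound fluorescein stays in place. Substantial carryover is therefore unlikely, and would show as nuclear Cy3 when anti-Lgr5 is omitted.

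Finally, concentrated secondary and tyramide amplification can compress intensity differences. Erasing a severalfold difference would require development near saturation even in the weaker nuclei. With ordinary development times, neighbouring cells should keep their order of brightness, although the measured ratio will not equal the protein ratio.

The crypt base should therefore show bright green nuclei in slender cells wedged between Paneth cells, typically a few per crypt section. Those same cells should carry membrane and cytoplasmic Cy3, provided the Lgr5 antibody passes its specificity controls. Paneth nuclei should be dimmer green with no specific Cy3 around them, giving an alternating pattern. Above roughly positions +4 to +5, Cy3 should fade to background and Oct1 should fall to a weaker nuclear signal that continues towards the villus. Co-expression will appear as red surrounding a green nucleus, with little yellow overlap needed.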